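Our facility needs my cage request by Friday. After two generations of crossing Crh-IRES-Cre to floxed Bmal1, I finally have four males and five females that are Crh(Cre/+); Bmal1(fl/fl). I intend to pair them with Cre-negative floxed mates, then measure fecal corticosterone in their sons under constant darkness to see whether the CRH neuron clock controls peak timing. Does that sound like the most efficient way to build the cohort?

Pair them with each other instead, and use the Crh(Cre/Cre) quarter as knockouts, typing both Crh alleles to find them. Your proposed cross yields one Cre copy at most, which leaves BMAL1 in paraventricular CRH neurons and the corticosterone rhythm looking normal. Handle possible knock-in side effects by requesting cages for Crh(Cre/Cre); Bmal1(+/+) controls and confirming that they are normal. Experience varies between labs, so before expanding, stain for CRH and BMAL1 in floxed mice with one and two copies to check that this holds for yours.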